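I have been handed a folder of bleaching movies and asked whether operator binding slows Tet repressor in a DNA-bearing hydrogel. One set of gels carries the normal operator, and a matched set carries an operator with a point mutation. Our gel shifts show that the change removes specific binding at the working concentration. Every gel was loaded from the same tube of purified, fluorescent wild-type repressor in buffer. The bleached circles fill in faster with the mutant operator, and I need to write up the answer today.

Recovery speed mostly reflects what a protein sticks to. That makes mutated proteins risky in cells, where one substitution can remove both the intended binding and a contact with some slow partner. For such data I would want partner pull-downs first.

Here the mutation is in the DNA. The repressor is identical throughout, no other proteins are present, and we have confirmed the binding loss ourselves. I will correct for background and imaging fade, scale to the prebleach signal, compare half-recovery times, and report that operator binding slows the repressor.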